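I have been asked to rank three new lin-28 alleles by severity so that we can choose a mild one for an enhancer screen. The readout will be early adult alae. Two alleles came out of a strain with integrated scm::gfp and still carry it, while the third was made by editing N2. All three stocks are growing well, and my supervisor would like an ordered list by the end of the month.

My first thought was to score the three stocks and sort the percentages. But two carry a multicopy hypodermal array, so I would be ranking allele and array together. In lin-42 nulls, scm::gfp can take precocious alae from nearly universal to rare. If that happens here, my "mild" allele could be a severe one.

I don't know that it does. The evidence concerns one lin-42 allele, and I can't assume it extends to lin-28. Expression pattern won't settle it either, since mlt-10::gfp suppresses in lin-42 while the hypodermal elt-5 mCherry reporter apparently doesn't. Looking at marked wild types is useless because they have no early alae to suppress. I need a direct test.

1. I will cross the array out of both marked stocks and establish all three baselines by DIC. I'll keep absent, partial and complete alae separate, as completeness may distinguish alleles with similar penetrance.
2. I will hatch everything onto plentiful food at low density, so starvation cannot confuse the ranking. I'll follow individuals through their molts to find a reliable landmark, and check larval losses before deciding how many eggs to plate. The lin-42 staging rules may not carry over.
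3. I will score marked and unmarked versions of each of those two alleles in the same sessions, using Fisher's exact test for both any alae and complete alae. Twenty per genotype should catch a drastic effect. For ranking, I'll want about 100, which puts a middling fraction within roughly ten points.
4. If the array shifts the scores, I'll keep it only for cell counts or validate another marker. The ranking will come from the unmarked stocks.
5. When we later claim that a gene modifies or rescues the phenotype, I'll confirm it without the reporter. Weak rescue by a multicopy transgene will get a promoter-only control.

The crosses take longest, so I'll start them today.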